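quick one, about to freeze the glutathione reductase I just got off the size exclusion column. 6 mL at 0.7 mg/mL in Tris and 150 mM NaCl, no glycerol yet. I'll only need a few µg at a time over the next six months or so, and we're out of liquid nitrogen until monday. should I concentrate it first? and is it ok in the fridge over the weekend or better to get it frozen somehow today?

Don't concentrate it, and yes, it will be fine in the fridge over the weekend. Glutathione reductase is a sturdy enzyme, and at 0.7 mg/mL a few µg is already a convenient 3 to 7 µL.

- Today, keep it capped at 4 °C and wrapped in foil to protect the flavin. Add 1 mM EDTA if your assays allow, and leave out NADPH, which can inactivate it without substrate present. Measure the activity now as a baseline.
- On Monday, spin out any precipitate and mix in glycerol to 10 to 20%. Adding 1.5 mL of 80% glycerol gives 16%, with the protein at 0.56 mg/mL.
- Flash freeze a few dozen 20 µL aliquots and the rest in 0.5 mL portions, then store at −80 °C. Thaw and assay one to check recovery.

If you'd rather finish today, add the glycerol and freeze the aliquots in dry ice and ethanol, or in a metal block prechilled to −80 °C. For frequent use, it is also handy to keep a portion in 50% glycerol at −20 °C, where it stays liquid. Just avoid freezing it at −20 °C without glycerol.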